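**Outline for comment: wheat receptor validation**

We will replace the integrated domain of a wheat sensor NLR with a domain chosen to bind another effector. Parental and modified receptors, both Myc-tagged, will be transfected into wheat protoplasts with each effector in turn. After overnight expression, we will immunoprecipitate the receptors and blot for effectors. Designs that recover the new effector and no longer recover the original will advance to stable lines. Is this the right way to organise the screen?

**Review**

The selection rule needs changing, because requiring loss of the original band could discard a successful design. An effector can co-precipitate through any region of a receptor, or through another protein, without being recognised.

This is known for rice Pikm-1 expressed in *Nicotiana benthamiana*. After its integrated domain is replaced with that of OsHIPP43, it still recovers AVR-PikD, which neither activates the chimera nor detectably binds the purified new domain. AVR-PikD also associates with Pikm-1 lacking the domain, as AVR-Pia does with HMA-deleted RGA5. Your receptor in wheat cells may behave differently, so treat this as a risk to check in the first transfection.

I suggest the following revisions.

1. Add a receptor with the integrated domain removed to the initial cloning, along with an unrelated Myc-tagged bait.
2. Test both effectors against the parent, each chimera and both controls, with inputs matched.
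3. Interpret the original effector's signal by comparison. Recovery by the unrelated bait indicates background. In its absence, comparable recovery by chimera and deletion shows that the remainder of the receptor can account for the band. Greater or exclusive recovery by the chimera suggests a role for the inserted domain, or a misfolded deletion.
4. Make activation the selection criterion. Express each chimera with its helper and each effector, and measure cell death, for example by loss of a co-transfected luciferase signal.
5. Include receptor and helper without effector, and compare them with reporter-only cells, since a swap can cause autoactivity. Confirm also that the original effector activates the parental receptor.
6. Measure binding of both effectors to the purified replacement domain, and read it together with the cell death data.

Advance every design that is quiet without effector and responds to the new effector but not the original, regardless of a lingering band, and assess disease resistance in the stable lines.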